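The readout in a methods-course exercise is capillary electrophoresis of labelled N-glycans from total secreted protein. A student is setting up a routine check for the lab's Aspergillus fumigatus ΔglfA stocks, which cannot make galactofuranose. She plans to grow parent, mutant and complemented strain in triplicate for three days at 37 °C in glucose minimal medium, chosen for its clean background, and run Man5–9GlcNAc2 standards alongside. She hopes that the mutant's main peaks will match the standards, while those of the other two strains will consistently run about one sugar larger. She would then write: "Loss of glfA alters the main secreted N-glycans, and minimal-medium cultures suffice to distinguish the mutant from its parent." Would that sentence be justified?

Her electropherograms will show how fast labelled glycans migrate, which depends on size, shape and charge. A shift of about one sugar would fit an added galactofuranose, but an extra mannose could look similar, and matching a standard does not prove a structure. Her sentence, however, names no sugar or structure. It claims only that the main glycans change and that the strains can be told apart.

Could something other than the loss of glfA produce that pattern? Migration drift would not be expected to follow genotype across triplicates, and the standards provide a check on it. Glucose minimal medium supplies no glycoproteins of its own. An unrelated mutation would not be reversed by restoring glfA, so the complemented strain covers that. The mutant might grow differently or secrete a different mixture of proteins, but the resulting change in the total glycan pool would still be a consequence of losing glfA, and she does not claim that it is direct.

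Could a real difference be hidden instead? Galactofuranose decoration may vary with medium or be trimmed during three days of culture, and a decorated glycan might overlap the next member of the mannose series. Those possibilities would make identical profiles hard to interpret. But she would write the sentence only after seeing a consistent shift, which would itself show that enough difference survives, and is resolved, under her conditions. Nor does she need a second medium, because saying that minimal medium suffices makes no comparison with any other.

So yes, if the parent and complemented strain consistently run larger than the mutant as she hopes, both halves of the sentence would be justified. She should go ahead as planned.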